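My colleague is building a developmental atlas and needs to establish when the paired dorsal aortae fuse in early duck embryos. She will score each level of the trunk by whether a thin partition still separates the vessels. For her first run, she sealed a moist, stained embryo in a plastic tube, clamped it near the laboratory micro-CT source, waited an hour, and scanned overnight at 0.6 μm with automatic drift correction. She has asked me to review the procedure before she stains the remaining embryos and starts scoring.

The main change I recommend is a reflective Mylar wrap around the tube. Her bare mount receives radiant heat for the entire night, regardless of the hour spent waiting. Under those conditions, delicate cell layers can lose contrast or collapse, and a partition that disappears would be read as fusion. Drift correction only lines up projections, so it could give her a well-aligned volume that dates fusion too early.

For the remaining embryos, she should start with confocal imaging of the vessels wherever they are optically accessible. Preparation can close lumens, possibly through the stain's high osmolarity, and she needs an independent record of their shape.

She should then stain each embryo, lower it into freshly melted cocoa butter, no warmer than necessary, in a plastic straw some 4 mm wide, and allow it to harden. This holds the tissue without crushing or drying it.

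Next, she should fit a few layers of Mylar snugly over the trunk's position. Little of the beam is lost in the film. Its ends should be secured above and below the field, and the wrapped straw must turn fully without touching anything.

After the temperature settles, she should repeat a projection several minutes later without rotating the stage. Any continuing motion calls for extra film or a position farther from the source. She can keep 0.6 μm for the aortae, joining overlapping fields along the trunk.

She need not budget time for removing crystal patterns, because cocoa butter looks uniform even at this voxel size. An intensity cutoff is the place to start. Before scoring, she should inspect the vessel linings for crisp, continuous edges, verify partitions in sections, and compare lumens with the optical record.

The case for wrapping is still qualitative. She can judge it on an expendable embryo, running the protected scan before the unprotected one because damage may be permanent.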